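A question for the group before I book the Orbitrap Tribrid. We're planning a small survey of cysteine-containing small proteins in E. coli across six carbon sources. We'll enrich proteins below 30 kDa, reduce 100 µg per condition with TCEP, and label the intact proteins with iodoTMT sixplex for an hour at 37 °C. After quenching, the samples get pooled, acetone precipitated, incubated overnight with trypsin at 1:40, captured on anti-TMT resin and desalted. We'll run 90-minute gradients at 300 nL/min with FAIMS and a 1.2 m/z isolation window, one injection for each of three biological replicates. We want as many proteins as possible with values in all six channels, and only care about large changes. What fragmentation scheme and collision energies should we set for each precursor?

We should first work out what will reach the instrument. We label intact proteins, which might suggest electron transfer fragmentation, but we then digest them. Could they survive trypsin? IodoTMT modifies cysteines and leaves lysines available, so we expect mostly ordinary doubly and triply charged tryptic peptides, which suit HCD. Some very small proteins may stay in the acetone, and others will lack a usable cysteine peptide, but no fragmentation setting recovers those. Because we pool first, precipitation losses should also be shared across channels.

After the resin, most peptides should carry a tag, and each needs to yield both sequence ions and reporters. Ion trap CID gives weak reporters and often loses them below its low mass cutoff. HCD gives both, although reporter release favors more energy than sequencing does. Stepping the energy covers both needs in one spectrum, including for peptides with several tags, without spending a second scan on each precursor.

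Next, neighboring peptides can enter the isolation window and contribute their own reporters, compressing our ratios. Would that justify SPS-MS3? We have already simplified the mixture by size and cysteine capture, and FAIMS and the 1.2 m/z window reduce interference further. Some compression will remain, but large changes should generally stay visible. MS3 would cost speed and reporter signal, and with one injection per replicate, that works against getting many proteins with six values.

At detection, the sixplex reporters sit about one mass unit apart, so we don't need the slow, high resolution scans that higher multiplexes require.

We'll therefore acquire one Orbitrap HCD MS2 scan per precursor, with stepped normalized collision energies of 30, 35 and 40%, at 30,000 resolution and a first mass of 110 m/z. We can be confident in the scheme, while the energies are typical values that should be close to the optimum.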